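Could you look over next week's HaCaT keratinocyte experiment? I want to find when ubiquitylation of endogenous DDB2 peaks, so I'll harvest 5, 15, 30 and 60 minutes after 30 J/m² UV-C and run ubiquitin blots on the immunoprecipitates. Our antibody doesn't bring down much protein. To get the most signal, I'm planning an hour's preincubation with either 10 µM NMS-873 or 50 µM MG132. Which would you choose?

I would begin with neither. Given that far ahead at those doses, both strongly blunt DDB2's ubiquitylation response to UV in human cells, so you risk flattening the peak you are looking for.

First, establish the assay at 15 minutes without drugs. Denature the cells in 1% SDS, dilute the lysate and treat it with Benzonase at 0.25 U/µL before adding your antibody. If recovery is poor, use more cells.

Next, if you still want an inhibitor, run a pilot, since these compounds don't behave alike in every lab. Set up a mock-irradiated and an irradiated plate for DMSO, and the same pair for each drug. The mock plates stop you from mistaking a raised baseline for a UV response.

Then express ubiquitin per unit of immunoprecipitated DDB2, relative to the mock-irradiated DMSO plate, and compare the rise within each pair.

A drug that preserves or enlarges the rise is acceptable under the conditions you tested. If both reduce it, collect all four time points from cells that have had no pretreatment.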